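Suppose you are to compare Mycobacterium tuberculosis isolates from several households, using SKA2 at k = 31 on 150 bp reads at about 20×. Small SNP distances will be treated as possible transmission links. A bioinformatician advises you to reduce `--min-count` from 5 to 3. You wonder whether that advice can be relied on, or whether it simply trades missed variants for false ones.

**1. Can you count on the change?**

Yes. Under these conditions, a count of 3 restores recall to about 90%, comparable to mapping with Snippy, and false SNPs are rare. That figure holds for simulated reads, so use your own counts to settle the exact value.

**2. What goes wrong at 5?**

You lose roughly two SNPs in every three, so separate households can appear linked. K-mer coverage averages no more than 20 × (150−31+1)/150 = 16, and less after quality filtering. Real split k-mers that fall below five copies are thrown away with the errors.

**3. How do you put the advice into practice?**

Run `ska cov` at k = 31 on the shallowest isolates, and take the fitted cutoff or the trough between the two peaks as your candidate. Build several isolates at that value and at 5, comparing distances, missing sites and `ska nk` totals. If totals exceed the genome's roughly 4.4 million bases, look for errors or contamination. If they remain short, sequence deeper or cross-check by mapping. If they approach it and missing sites fall, rebuild the whole collection at the lower count and use those distances.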